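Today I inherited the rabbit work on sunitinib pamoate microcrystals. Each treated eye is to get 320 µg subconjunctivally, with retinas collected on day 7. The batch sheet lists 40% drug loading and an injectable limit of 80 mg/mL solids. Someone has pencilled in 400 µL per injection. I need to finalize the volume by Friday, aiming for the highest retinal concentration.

My instinct says a broad bleb means more scleral absorption. But that counts only the way in, and spreading may also increase loss to conjunctival blood and lymph. At equal dose, a compact deposit can put several times more drug in the retina.

My floor is 320/(0.40 × 80) = 10 µL, so I'll propose that, placed posteriorly, once I've confirmed the needle delivers the full dose. The evidence is narrow and the mechanism unproven. I'll therefore keep a 400 µL group, differing only in saline, as a check.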